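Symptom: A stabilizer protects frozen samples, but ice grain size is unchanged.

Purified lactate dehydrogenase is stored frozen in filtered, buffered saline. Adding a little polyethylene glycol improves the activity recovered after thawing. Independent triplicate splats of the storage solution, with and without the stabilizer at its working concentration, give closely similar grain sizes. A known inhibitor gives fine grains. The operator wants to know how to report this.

Accept the negative result and report no detectable ice recrystallization inhibition under the conditions tested.

A negative splat can mislead when the material being preserved contains cells but the assayed solution does not. Limited evidence shows that cells can bring out inhibition by an otherwise inactive additive, so such cases call for comparing additive plus cells with cells alone. Here, the stored material is a purified enzyme in filtered saline. The assay already represents what goes into the freezer, and adding cell groups would answer no relevant question.

Complete the ordinary analysis. Average the ten largest crystals in each field, obtain one value per independent preparation, and divide the stabilizer mean by the control mean. Give that ratio with its confidence interval, the stabilizer concentration, and the annealing time and temperature. Include the positive control, which shows that the assay could detect inhibition.

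Recrystallization inhibition is an unlikely explanation for the preserved activity. Proceed to other possibilities, such as reduced aggregation or less unfolding at ice surfaces.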